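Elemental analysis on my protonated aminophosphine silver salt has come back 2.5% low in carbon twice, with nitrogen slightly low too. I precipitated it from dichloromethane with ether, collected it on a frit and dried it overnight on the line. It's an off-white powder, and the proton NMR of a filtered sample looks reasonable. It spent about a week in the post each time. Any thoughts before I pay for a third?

Don't send a third yet. My first suspect is silver halide or metallic silver, which your filtered NMR sample would hide. At around 50% carbon, about 5% by weight would explain the gap and lower nitrogen only slightly.

1. Dissolve 10 to 20 mg without filtering and look for haze or grey residue. If there is any, filter the batch through Celite in dim light and crystallise by layering with ether, since crashing out carries impurities down.
2. Look for retained dichloromethane, which can survive overnight pumping. Integrate it in CD3CN or DMSO-d6, checking water against a solvent blank. You would need roughly half an equivalent or more. Grind and dry for longer at 35 to 40 °C, or report a solvate if the integral supports it.
3. Test for decay or water uptake in transit by leaving a similarly packed sample for a week, then checking its mass, solubility and phosphorus NMR. If it changes, send a foil-wrapped ampoule sealed under nitrogen by overnight courier.

Quantitative NMR on a weighed sample with an internal standard is the best single check, because it reveals invisible mass, including excess acid or silver salt. If that shows full purity, request a combustion aid such as tungsten oxide, since phosphorus and fluorinated anions can cause low carbon results.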